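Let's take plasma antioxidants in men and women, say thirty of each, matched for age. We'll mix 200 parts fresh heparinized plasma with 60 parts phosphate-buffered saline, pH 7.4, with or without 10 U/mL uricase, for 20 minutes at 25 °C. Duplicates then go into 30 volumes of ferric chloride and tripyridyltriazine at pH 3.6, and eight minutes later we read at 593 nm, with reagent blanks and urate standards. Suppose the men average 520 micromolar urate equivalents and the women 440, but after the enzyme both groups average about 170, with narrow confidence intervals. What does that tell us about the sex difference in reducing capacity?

The assay counts ferrous iron captured by tripyridyltriazine, and subtraction assumes that uricase only removes urate. The buffer dilutes both arms equally, heparin does not strongly chelate iron as EDTA would, and the enzyme protein contributes little reducing power. The reaction itself, however, consumes one oxygen and makes one hydrogen peroxide per urate.

Peroxide is the main concern. It can consume plasma reductants or reoxidize ferrous iron in the assay, and reagent blanks would not reveal this. Men, with more urate, would generate more, potentially concealing a higher non-urate capacity. If all of it survived and reacted, each urate destroyed would cost about two urate equivalents. Typical urate concentrations, roughly 350 micromolar in men and 270 in women, would then drive both readings towards zero. Instead, the observed falls of 350 and 270 match ordinary urate levels, and 170 is a plausible remainder. This suggests that most peroxide is lost during incubation, for example to traces of catalase and to protein thiols, which the assay barely detects. Even if a fifth remained effective, urate would still explain roughly 67 of the 80 micromolar gap, although the residual values would be appreciably understated.

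Oxygen could also limit digestion, since the dissolved supply is comparable to the urate present. Small aerated volumes replenish it, however, and incomplete digestion would tend to leave men higher, rather than erase the difference.

The likeliest reading is therefore that urate accounts for most or all of the men's higher ferric-reducing capacity. Non-urate capacity appears similar, though 170 may be an underestimate and a small sex difference could be hidden. Adding catalase with the uricase and measuring urate independently would settle those finer points. The result does not establish better antioxidant protection in men in vivo.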